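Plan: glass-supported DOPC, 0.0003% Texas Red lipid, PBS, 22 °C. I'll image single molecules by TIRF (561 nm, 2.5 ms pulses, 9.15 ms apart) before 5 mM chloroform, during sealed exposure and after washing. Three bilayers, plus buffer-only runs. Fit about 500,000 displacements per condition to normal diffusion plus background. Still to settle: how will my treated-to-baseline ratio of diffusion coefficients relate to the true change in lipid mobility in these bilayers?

The fitted coefficient comes from how far molecules move between frames. Assuming D is roughly 3 µm²/s, the mean squared displacement over 9.15 ms is about 0.11 µm². Blur during the 2.5 ms pulse lowers apparent D by about 9%, but that factor is common to all conditions and cancels in the ratio.

Could chloroform distort D by changing Texas Red's brightness? That would mainly alter the number of detections and their precision. A localisation error of roughly 30 nm adds 0.0036 µm², about 3% of the signal. Even halving the photon count, a large effect for a rhodamine dye at 5 mM chloroform, would add only a few percent more. Missed detections cost displacements, and mismatched pairs go mostly into the background term.

Buffer-only runs cover drift and handling, and washing tests reversibility. With 500,000 displacements, fitting noise will be small, so uncertainty should come from the three paired bilayer ratios. The treated-to-baseline ratio should track the true fractional change in lipid mobility to within a few percent.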